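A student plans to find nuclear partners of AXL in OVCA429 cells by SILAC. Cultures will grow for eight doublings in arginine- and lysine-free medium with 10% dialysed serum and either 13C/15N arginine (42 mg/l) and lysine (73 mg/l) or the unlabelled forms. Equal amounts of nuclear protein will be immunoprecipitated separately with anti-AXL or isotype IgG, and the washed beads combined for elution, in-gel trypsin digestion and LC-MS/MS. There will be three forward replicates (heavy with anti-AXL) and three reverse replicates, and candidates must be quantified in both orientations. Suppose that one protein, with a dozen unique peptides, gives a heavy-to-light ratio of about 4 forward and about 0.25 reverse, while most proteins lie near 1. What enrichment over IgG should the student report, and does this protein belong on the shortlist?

In SILAC, cells build new proteins from the amino acids supplied, so each peptide's mass identifies the culture it came from. The heavy-to-light ratio therefore compares how much of a protein the two sets of beads captured. Background binders lie near 1, whereas a protein enriched by anti-AXL gives a ratio that inverts when the labels are swapped.

Any unlabelled protein remaining in the heavy culture would be counted as light, so could this distort the result? Eight doublings dilute the original protein to 1/256, or about 0.4%, even without turnover, and dialysed serum supplies very little free light arginine or lysine. That residue would lower a true forward ratio of 4 to roughly 3.9 and leave the reverse ratio essentially at 0.25. The data agree, since substantial under-labelling would pull the background below 1 and make the forward enrichment noticeably weaker than the reverse. Incomplete labelling is too small to matter here.

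The forward experiment gives an anti-AXL-to-IgG ratio of 4. In the reverse experiment, anti-AXL was used on the light sample, so the enrichment is 1/0.25, which is also 4.

**The student should report about fourfold enrichment over IgG (a log2 ratio of about 2) and shortlist the protein.** It is quantified by a dozen unique peptides, stands well clear of the background and behaves consistently in both orientations, making it a good candidate nuclear partner of AXL.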